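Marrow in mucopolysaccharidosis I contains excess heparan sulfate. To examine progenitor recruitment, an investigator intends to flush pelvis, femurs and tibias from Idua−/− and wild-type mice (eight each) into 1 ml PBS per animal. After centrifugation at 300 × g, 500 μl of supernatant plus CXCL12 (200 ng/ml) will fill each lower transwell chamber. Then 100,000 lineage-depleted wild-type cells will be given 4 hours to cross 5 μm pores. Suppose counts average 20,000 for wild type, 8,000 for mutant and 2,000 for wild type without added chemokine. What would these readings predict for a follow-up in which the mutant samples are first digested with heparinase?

A progenitor on the filter spends four hours sensing free CXCL12 diffusing from below. Soluble heparan sulfate binds that chemokine and can reduce what reaches CXCR4. Taking 2,000 as background, the mutant fluid supports 6,000 responding cells against 18,000, a two-thirds reduction.

Could endogenous CXCL12 instead saturate the receptor? Marrow flushed into 1 ml probably contributes a few ng/ml at most, as a rough estimate. Even a severalfold excess would be small beside the added 200 ng/ml, and the low count without chemokine indicates little background attraction in wild-type fluid.

The cell might also meet CXCL12 clipped by marrow proteases, or bound to dermatan sulfate, which accumulates too. However, both fluids contain proteases, and nothing given suggests a large mutant excess. Dermatan sulfate generally binds CXCL12 more weakly. Either could leave a residual deficit, but neither is the likelier main cause.

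Heparinase should therefore raise mutant counts from 8,000 towards 20,000, although recovery may be incomplete. Digestion should use heparinases I, II and III before CXCL12 is added, alongside mock-digested mutant and digested wild-type samples. Little change in wild type, with substantial mutant recovery, would identify soluble heparan sulfate as the inhibitor.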